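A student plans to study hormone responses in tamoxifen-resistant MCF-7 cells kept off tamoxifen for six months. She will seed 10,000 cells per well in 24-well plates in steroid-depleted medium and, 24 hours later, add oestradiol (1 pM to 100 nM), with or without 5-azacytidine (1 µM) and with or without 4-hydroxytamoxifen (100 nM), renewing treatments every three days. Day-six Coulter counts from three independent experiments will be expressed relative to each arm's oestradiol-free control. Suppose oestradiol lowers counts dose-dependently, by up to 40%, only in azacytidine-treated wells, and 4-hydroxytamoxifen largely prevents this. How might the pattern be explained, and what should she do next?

I first wonder what azacytidine does besides demethylating DNA. It enters RNA and traps methyltransferases on DNA, so 1 µM may slow growth. But it hydrolyses within hours, making each renewal a pulse, and its baseline toxicity is already included in that arm's oestradiol-free control. Toxicity alone would not produce an oestradiol dose response that an antagonist prevents. It would undermine the reading mainly if the cultures were barely surviving, which her raw counts will reveal.

Could oestradiol make the drug more toxic by pushing cells into S phase? Hydroxytamoxifen would block that too, so I take it more seriously. However, the extra killing would have to cancel the extra proliferation and then remove another 40%. That seems less likely with modest, intermittent exposure, unless oestradiol alone is strongly mitogenic and azacytidine alone is severely toxic.

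Then I consider background hormone activity from the duller components. Phenol red, plastic and steroids remaining after only 24 hours of depletion could blur the lowest doses, but all arms share them. Matched solvent and medium changes cannot readily create this pattern either, and the original tamoxifen is long gone. Hydroxytamoxifen has partial agonist activity, but the normalization accounts for its effect alone.

My preferred explanation is that azacytidine restores access to silenced, oestrogen-responsive genes that restrain growth or promote death. Oestradiol then induces them through its receptor, and hydroxytamoxifen competes, perhaps incompletely at the highest oestradiol dose. Next she should compare absolute counts with counts at the start of treatment, and measure EdU incorporation and apoptosis, including floating cells. She should then identify transcripts induced by the combination and blocked by hydroxytamoxifen, confirm demethylation of their regulatory regions, and test whether knocking down the leading candidates prevents the fall in cell number.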